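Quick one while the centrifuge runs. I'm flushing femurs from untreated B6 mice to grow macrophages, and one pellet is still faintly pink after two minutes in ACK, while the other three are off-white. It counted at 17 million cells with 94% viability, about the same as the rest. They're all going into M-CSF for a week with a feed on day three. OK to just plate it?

Yes, plate it. A faint pink tinge is just a few leftover red cells, and your count and viability match the others. Red cells won't adhere and will be cleared or washed away over the week. Skip a second ACK round, which would only cost you progenitors, and seed and feed it like the rest.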